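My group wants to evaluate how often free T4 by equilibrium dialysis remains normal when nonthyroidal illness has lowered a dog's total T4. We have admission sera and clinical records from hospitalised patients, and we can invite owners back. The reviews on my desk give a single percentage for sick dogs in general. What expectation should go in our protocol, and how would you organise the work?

Write down a range, from around two in five to almost all. The reviews' percentage includes dogs with normal total T4, which nearly always have normal free T4, so it exaggerates performance in the subgroup you want.

Your priority is to replace that range with local information. Ask the laboratory what it finds in euthyroid patients with low total T4 and comparable illness, and which kit and reference interval it used. Reports conflict without an established explanation, and different measurement conditions can give very different proportions from identical sera. The limited evidence may not cover mild illness, sighthounds or dogs on thyroid-suppressing drugs, so try a small batch first. Use one laboratory throughout and thaw samples once.

Invite recovered dogs back two to four weeks after discharge to confirm that their results normalise, allowing that chronic disease may need different timing. Do not discard dogs as hypothyroid because admission free T4 was low, since that would remove the very results you need to count.

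Report the normal proportion among confirmed euthyroid dogs, using one admission sample each, with an exact binomial interval.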